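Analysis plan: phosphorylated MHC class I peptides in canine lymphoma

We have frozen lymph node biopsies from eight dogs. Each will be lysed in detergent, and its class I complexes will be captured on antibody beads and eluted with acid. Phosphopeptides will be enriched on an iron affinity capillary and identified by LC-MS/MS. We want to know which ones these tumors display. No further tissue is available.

We will clean the eluates by hydrophilic interaction chromatography (HILIC). Routine C18 desalting can lose hydrophilic peptides while carrying over detergents and polymers that suppress ionization, so a displayed peptide could appear absent.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂, because co-purified DNA can clog the capillary. Omit EDTA, which sequesters magnesium.

2. Spike phosphopeptide standards into the eluates to track recovery and esterification, then dry.

3. Pack 10 µL of polyhydroxyethyl aspartamide resin (12–20 µm, 200 Å) over glass fiber in a tip, spinning at 350 × g.

4. Prepare binding solvent containing 90% acetonitrile and 20 mM ammonium formate, pH 3. Rinse with 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water. Equilibrate twice with binding solvent.

5. Dissolve the peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, and load. Wash with 100 µL binding solvent.

6. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins.

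7. Screen an unenriched aliquot for polymer ladders, β2-microglobulin, and peptide abundance to decide how much to enrich.

8. Dry the eluate, then dry twice from methanol. In a fume hood, add 80 µL of anhydrous 3 M methanolic HCl for 15 minutes, dry, and repeat. This keeps carboxylates from binding iron. Longer reactions increase side products.

9. Dissolve in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid and load onto Fe-NTA at 0.5 µL/min.

10. Search the spectra with +14.0157 Da on Asp, Glu, and C-termini.

The evidence favoring HILIC is unreplicated and concerns total human class I peptides. Cleaner samples, or C18 run with trifluoroacetic acid, may show a smaller gap. If the largest biopsy permits, we will split its eluate and check both cleanups.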